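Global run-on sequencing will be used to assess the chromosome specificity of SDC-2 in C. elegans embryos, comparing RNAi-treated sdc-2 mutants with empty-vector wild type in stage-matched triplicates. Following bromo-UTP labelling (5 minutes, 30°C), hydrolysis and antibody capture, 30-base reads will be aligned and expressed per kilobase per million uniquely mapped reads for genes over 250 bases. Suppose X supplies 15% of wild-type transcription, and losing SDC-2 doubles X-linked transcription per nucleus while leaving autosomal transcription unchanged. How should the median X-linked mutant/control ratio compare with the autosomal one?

The median X-linked mutant/control ratio should be about twice the autosomal one, at roughly 1.74 for X and 0.87 for the autosomes. On a log2 scale, the two distributions should centre near +0.8 and −0.2, one unit apart.

These values follow from expressing reads per million, which measures each gene's share of the library. If wild-type transcription is 100 units per nucleus, X contributes 15 and the autosomes 85. In the mutant, X contributes 30 and the autosomes still contribute 85, for a total of 115. Scaling both libraries to the same size divides every true fold change by 1.15, giving 2/1.15 for X-linked genes and 1/1.15 for autosomal genes. Gene length cancels because each gene is compared with itself, as do labelling, capture and mapping biases that the two genotypes share.

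The scaling does not disturb the comparison between chromosomes, because the same factor applies to every gene. Dividing the X-linked median by the autosomal median removes it and recovers the full twofold effect. The apparent 13% autosomal decrease is exactly what unchanged autosomal transcription predicts here, and will not be read as evidence that SDC-2 activates autosomal genes. Likewise, 1.74 will not be read as falling short of a doubling.

For each replicate, the X-linked median will be reported relative to the pooled autosomal median, with each chromosome also plotted separately. Rescaling to the autosomes will put them at 1 and X at about 2, although that sets the autosomal baseline by assumption and does not measure output per nucleus. Five autosomes clustered together, with X alone about twofold above them in all three replicates, will be read as an X-specific effect of losing SDC-2.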